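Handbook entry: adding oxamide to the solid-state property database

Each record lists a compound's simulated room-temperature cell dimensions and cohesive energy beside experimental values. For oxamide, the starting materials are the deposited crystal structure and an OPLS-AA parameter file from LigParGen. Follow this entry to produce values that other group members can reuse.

1. Compare the file's charges with tabulated OPLS-AA. LigParGen calculates charges afresh, effectively creating a different model.
2. Run both models for at least 10 ns at 300 K and 1 bar, using 5 × 5 × 5 cells with independent axis scaling. Minimization can hide instability.
3. Inspect the packing. LigParGen turns crystalline urea dense and amorphous, apparently through stronger charges, but only testing will show whether oxamide follows.
4. Enter values only if the experimental order persists, because even an amorphous solid's cohesive energy can match the sublimation enthalpy.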